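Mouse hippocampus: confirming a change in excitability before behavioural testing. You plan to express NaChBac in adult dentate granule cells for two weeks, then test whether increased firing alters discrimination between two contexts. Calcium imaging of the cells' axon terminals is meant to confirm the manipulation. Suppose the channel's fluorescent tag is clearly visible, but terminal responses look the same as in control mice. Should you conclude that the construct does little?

**Possible cause.** Firing may have changed without showing in the terminals, because calcium can enter without spikes. In Drosophila Kenyon cells, four days of adult-only NaChBac severely reduces spiking and impairs learning while odour-evoked axonal and dendritic calcium appears normal. It isn't established that this carries over to mice, and NaChBac does raise excitability in some other neurons. For now, your cells' excitability is unknown.

**Check.**
1. Make somatic whole-cell recordings, in vivo, after the same two weeks planned for behaviour. Agreement between imaging and spiking on another schedule does not validate this one.
2. Give identical current steps, suited to granule cells, to expressing cells and to identically treated controls lacking the channel.
3. Plot spike count against current. Inspect the traces and include only fast, narrow spikes, never slow plateaus.

**If patching is unavailable.** Look for a deficit in cell-body ΔF/F, averaged across stimuli and all cells, including unresponsive ones. A normal or raised value cannot demonstrate normal or raised firing.

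**Action.** Keep the construct, and interpret context discrimination according to the two-week spike counts.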